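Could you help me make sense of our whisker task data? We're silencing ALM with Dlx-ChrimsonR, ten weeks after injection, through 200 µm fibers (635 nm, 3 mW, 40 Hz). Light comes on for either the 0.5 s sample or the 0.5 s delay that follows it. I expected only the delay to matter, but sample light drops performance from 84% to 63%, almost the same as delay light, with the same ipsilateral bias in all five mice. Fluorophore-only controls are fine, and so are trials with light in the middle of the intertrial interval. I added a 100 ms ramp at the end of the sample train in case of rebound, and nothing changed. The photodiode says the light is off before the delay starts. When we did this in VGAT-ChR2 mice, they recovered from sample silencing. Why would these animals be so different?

My best bet is that 40 Hz is too fast for this preparation and ALM is still suppressed well into the delay, so both conditions are really delay silencing. The photodiode only tells you when the light stops. Ten weeks of viral ChrimsonR expression may give far more drive than the ChR2 transgenic did, and with fast trains, inhibition can last much longer than opsin or GABA-A decay times suggest. A ramp addresses rebound and may leave that untouched.

The other real possibility is that you're silencing more tissue. Red light travels farther, and recovery from ALM silencing depends on the other hemisphere being spared, so check histology for spread toward the midline. Rebound is less likely given your ramp result.

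To distinguish these, record in awake ALM with your exact train, then with 2 ms, 2 mW pulses at 5, 10 and 20 Hz, and measure how long pyramidal firing takes to return to baseline. Check the opposite ALM too. Meanwhile, slide the train earlier so it ends 0, 0.25, 0.5 and 1 s before the delay. A deficit from light ending before the sample even starts would strongly suggest carryover, which your mid-interval control is too early to catch.

Repeat the behavior at the lowest rate that keeps firing suppressed between pulses. About 10 Hz may be enough, though it depends on expression. If inhibition still lingers, try 0.3 and 1 mW, and end the train early by the measured recovery time. If that leaves too little of the sample, lengthen the epochs, inject five- to tenfold less virus and test at three to four weeks, or return to VGAT-ChR2.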